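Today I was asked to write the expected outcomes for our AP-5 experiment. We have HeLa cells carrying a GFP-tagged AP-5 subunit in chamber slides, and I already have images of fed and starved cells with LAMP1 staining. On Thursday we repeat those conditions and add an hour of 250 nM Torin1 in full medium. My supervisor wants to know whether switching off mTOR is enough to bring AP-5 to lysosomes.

AP-5 dots appear through Rag-dependent docking on a surface that mTORC1 also occupies. I therefore need to track where mTORC1 goes. Starvation sends it away, while Torin1 leaves it stuck there, so the drug cannot test kinase shutdown alone. My prediction is fewer dots than in fed cells within the hour, the reverse of starvation.

I will add an mTOR stain, count every cell at one threshold, and divide by the DMSO mean for each repeat. Crowding out is only a proposed explanation. Later I can check whether RAPTOR knockdown prevents the drop.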